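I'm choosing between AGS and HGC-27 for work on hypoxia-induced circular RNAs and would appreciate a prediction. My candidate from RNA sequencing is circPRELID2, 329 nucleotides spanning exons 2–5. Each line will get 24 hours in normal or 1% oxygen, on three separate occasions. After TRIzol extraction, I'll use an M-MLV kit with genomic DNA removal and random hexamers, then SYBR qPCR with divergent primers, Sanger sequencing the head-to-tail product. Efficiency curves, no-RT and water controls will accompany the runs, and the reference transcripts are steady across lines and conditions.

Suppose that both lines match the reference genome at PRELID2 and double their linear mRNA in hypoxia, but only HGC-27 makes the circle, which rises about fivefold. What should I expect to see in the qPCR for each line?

Your SYBR signal will come from any double-stranded product, but divergent primers should amplify efficiently only when exon 5 is joined to exon 2. On ordinary linear PRELID2 cDNA they point away from each other, so doubling that transcript provides no proper template.

Could something other than a circle supply the junction? A genomic exon duplication could, but both lines match the reference, and DNA removal and no-RT controls cover carryover. Trans-splicing or template switching by M-MLV could also produce it, and Sanger sequencing alone would not exclude those. However, both are usually rare, and they would need to approach the abundance of the real circle to confuse your comparison. Any such background should be faint and would probably follow the linear transcript's twofold rise.

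Reverse transcriptase can also travel repeatedly around a 329-nucleotide circle, inflating its apparent abundance. That should happen similarly at both oxygen levels and cancel in the fold change.

In HGC-27, expect a specific product with a single melt peak and the exon 5 to exon 2 junction, appearing about 2.3 cycles earlier in hypoxia after normalisation, assuming near-perfect efficiency. In AGS, expect no specific amplification in either condition, or at most sporadic late signals, roughly beyond cycle 35. Report that as not detected, without calculating a fold change. If you also run a linear-specific assay, using a primer outside exons 2–5, it should come up about one cycle earlier in hypoxia in both lines. HGC-27 is the line to choose for this candidate.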